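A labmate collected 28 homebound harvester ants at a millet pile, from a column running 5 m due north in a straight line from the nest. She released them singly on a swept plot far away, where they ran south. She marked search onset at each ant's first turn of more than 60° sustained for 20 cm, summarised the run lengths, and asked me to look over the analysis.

Her scoring is appropriate. A first sharp turn becomes ambiguous when the outbound route contains a bend, because a displaced ant may then be switching to the next leg's bearing. In that case, later headings need testing before the turn is called search. This column ran straight from nest to millet, so there is no further leg to switch to. The conventional criterion applies, and she can report the run lengths as distances to search onset, with their mean, their spread and her turn threshold.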